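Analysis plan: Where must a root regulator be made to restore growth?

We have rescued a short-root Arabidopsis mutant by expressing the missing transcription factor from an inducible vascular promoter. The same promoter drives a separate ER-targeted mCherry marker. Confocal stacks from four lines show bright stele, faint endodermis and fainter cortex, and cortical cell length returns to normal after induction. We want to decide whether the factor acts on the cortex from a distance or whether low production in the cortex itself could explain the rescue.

The conclusion depends on whether the cortex expresses the transgene, so we will settle that first. Counting all red cells would favor local action, but the marker can also yield free mCherry, which at about 27 kDa passes through plasmodesmata and imitates weak expression. Our four lines share the construct, so their agreement cannot exclude this. Untransformed roots test only autofluorescence.

1. We will take thin, high-magnification sections through endodermal and cortical nuclei, setting exposure for these cells even if the stele saturates.
2. We will score localization in each layer, which is the deciding measurement. A network with a ring around a dark nucleus indicates ER protein. Filled nuclei and cytoplasm indicate free protein. Haze that ignores cell boundaries suggests optical spillover.
3. We will plot intensity against distance from the stele. Declining nuclear and cytoplasmic signal points to movement, whereas a gradient alone could also reflect graded transcription.
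4. We will assign expression only to cells with clear ER signal, allowing for protein inherited through division. Cells with only free signal will be listed as probable recipients, with weak expression not excluded.
5. We will drive ER-targeted CFP from the same promoter. Loss of the halo at comparable sensitivity would indicate a probable reporter artifact. RNA in situ hybridization will test the boundary independently.

If the cortex has its own ER signal, local action remains possible. If it has only free signal and both checks place expression in the stele, we will favor action at a distance. Movement of the marker would not show that the factor itself moves. Should we test that by confining the factor with tandem tags, we will confirm that the fusion remains active.

We will apply no intensity cutoff or correction factor, because the mobile fraction and its range have not been quantified.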